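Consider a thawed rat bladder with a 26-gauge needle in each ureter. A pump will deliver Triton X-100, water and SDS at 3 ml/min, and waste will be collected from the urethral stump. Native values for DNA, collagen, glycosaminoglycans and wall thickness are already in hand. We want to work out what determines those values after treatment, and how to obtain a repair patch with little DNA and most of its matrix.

Cut off the apex before pumping, so that fluid leaves without filling the bladder. Two balances suggest why.

At steady flow Q through an outlet of resistance R, the pressure across the wall is P = QR. The narrow urethra makes R large, so the organ distends to a larger volume V.

Now let the wall release DNA into a well-mixed lumen. The fraction of any released portion remaining after time t is exp(−Qt/V). A larger V slows clearance, giving DNA longer to settle back onto collagen.

Raising Q adds pressure, while lowering it provides less flushing. Reducing R lowers both pressure and volume, and a wide apical opening does exactly that. Keep Q at 3 ml/min, and clear or widen the opening whenever fluid pools.

Expect near-native matrix with free drainage. Filling leaves roughly two to three times more DNA, thins the wall and can cost half or more of the collagen and glycosaminoglycans.

This mechanism is proposed rather than measured, and evidence covers one flow rate, so check pilot scaffolds against your native values.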